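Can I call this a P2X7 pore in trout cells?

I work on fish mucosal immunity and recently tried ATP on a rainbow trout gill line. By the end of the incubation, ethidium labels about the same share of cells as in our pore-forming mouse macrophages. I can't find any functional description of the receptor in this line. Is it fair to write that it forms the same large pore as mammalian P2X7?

**Best answer:** Your only probe is ethidium, which sits well below the pore's limit of roughly 900 Da. Cells can take it up as often as your macrophages do and still exclude larger cations.

Add parallel wells with TO-PRO-3, a bigger dye. For each dye and species, include vehicle, ATP, and ATP with a selective P2X7 antagonist. Antagonist potency varies between species, so check that yours reduces a trout calcium response that depends on extracellular calcium.

Film at intervals of a few seconds for at least 20 minutes, because endpoints hide delayed entry. Control pH and temperature. The usual 37°C is too hot for trout cells, so include macrophages at the trout temperature when comparing onset. Score attached cells against each dye's vehicle mean plus three standard deviations.

Your claim is supported if both dyes enter in an antagonist-sensitive way. If TO-PRO-3 enters only the macrophages, even with longer or stronger stimulation, write "ethidium permeability without a detectable large pore under these conditions." If it enters neither, troubleshoot. This caution comes from limited mammalian evidence, so let your own wells decide.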